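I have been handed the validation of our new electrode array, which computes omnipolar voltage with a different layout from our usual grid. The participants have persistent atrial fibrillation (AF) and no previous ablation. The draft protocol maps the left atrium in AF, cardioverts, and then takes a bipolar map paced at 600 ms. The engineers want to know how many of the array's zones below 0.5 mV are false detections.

That reference changes rate as well as rhythm. Some tissue loses voltage only when driven fast, so I would be blaming the array for real findings. I need another bipolar map at 250 ms, with 1:1 capture and the same catheter, settings and pacing site. I will call AF zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. I expect most missing zones to return, though I must check that for this array. Without the fast map, they stay indeterminate.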